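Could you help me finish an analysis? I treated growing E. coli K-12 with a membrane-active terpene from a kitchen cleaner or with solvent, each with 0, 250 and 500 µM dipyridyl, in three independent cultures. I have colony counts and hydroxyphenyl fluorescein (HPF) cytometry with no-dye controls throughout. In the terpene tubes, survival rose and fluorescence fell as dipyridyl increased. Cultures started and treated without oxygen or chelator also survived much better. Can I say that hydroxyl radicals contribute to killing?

Yes, your data support the usual reading. Trouble arises when dipyridyl, despite being harmless alone, fails to suppress radicals alongside a membrane-active compound. It can even increase the signal, DNA damage and death. Your fluorescence fell in the tubes containing both agents, and removing oxygen also protected the cells, so you can go straight to the analysis.

1. For each culture and chelator dose, calculate log10(CFU with solvent / CFU with terpene), where CFU means colony-forming units.
2. Plot these log reductions beside the HPF-positive fractions, showing all three cultures.
3. Add the anaerobic log reduction, calculated against its own solvent control.

You could then write: "Dipyridyl lowered both HPF fluorescence and killing, and oxygen removal reduced killing, supporting a contribution from hydroxyl radicals."

Keep the word "supporting", because HPF is not perfectly specific. Findings with dipyridyl vary among compounds and laboratories, so check both readouts again if you later extend the claim to another dose or growth phase. The present conclusion needs no further experiment.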